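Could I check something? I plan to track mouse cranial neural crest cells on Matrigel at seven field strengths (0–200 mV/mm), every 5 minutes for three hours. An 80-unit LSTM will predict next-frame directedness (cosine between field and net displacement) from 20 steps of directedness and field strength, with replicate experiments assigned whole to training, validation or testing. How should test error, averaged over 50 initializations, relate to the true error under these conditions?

My first thought is that an 80-unit LSTM has roughly 27,000 parameters, while each track supplies only about 16 heavily overlapping windows, so it could memorize training noise. For that to flatter the test error, though, the same noise must appear in the test data. Assigning whole experiments keeps overlapping windows, cells and batch effects on one side of the split. Memorization would therefore show up as worse test performance, honestly measured.

I also notice that directedness based on net displacement changes slowly after 20 steps, so simply repeating the last value may predict well. That makes it a useful baseline for judging what the network has learned, but it doesn't bias the error, since new cells will have the same persistence.

With model choices made on validation data, I would expect test error to be an approximately unbiased estimate of the true next-frame error for new experiments under these conditions, and probably somewhat above training error. Averaging the 50 errors gives the expected performance of one trained network with little initialization noise. The remaining uncertainty comes mainly from which experiments were held out, and could go in either direction.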